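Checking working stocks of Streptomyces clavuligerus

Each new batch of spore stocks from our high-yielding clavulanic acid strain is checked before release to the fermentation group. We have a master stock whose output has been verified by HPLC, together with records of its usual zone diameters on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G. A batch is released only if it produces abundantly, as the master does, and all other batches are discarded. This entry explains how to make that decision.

The customary test uses plugs on 6 µg/mL penicillin G, and its flaw is that weak inhibitor production can look like none. The likely explanation is that partly inhibited β-lactamase still copes with so little penicillin. When weak producers matter, as in a screen of unknown isolates, compare 0, 6 and 60 µg/mL before scoring negatives, however good the positive control looks.

Here, only abundant production earns release. A weak batch and an inactive batch are both discarded, so telling them apart would change nothing. Use the customary dose.

1. Grow the new batch and the master side by side on soy agar for seven to eight days. Production changes with age, so the cultures must be matched.

2. Pour seeded indicator agar containing 10 µL of 60 mg/mL penicillin G per 100 mL. This gives 6 µg/mL, which is adequate for following plentiful clavulanic acid. Pour penicillin-free plates too, so that direct antibiotic activity can be recognized.

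3. Place equally sized replicate plugs from both cultures on each kind of plate, and add a sterile soy agar plug. Sharing a plate keeps the comparison fair, and the sterile plug reveals any effect of the medium.

4. Incubate the plates together, then check for an even lawn and no clearing around the sterile plug. Repeat the run if either check fails or the master falls outside its usual range, because the comparison would be unreliable.

5. Release the batch if its penicillin-dependent zones are comparable to the master's. Otherwise, discard it and record "below release standard," since a blank plate does not prove that production is absent.

6. Log the medium, culture age, doses and diameters so that later batches can be compared. If a clavulanic acid concentration is requested, run HPLC on an imidazole-derivatized aqueous extract, because zones do not identify the compound.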